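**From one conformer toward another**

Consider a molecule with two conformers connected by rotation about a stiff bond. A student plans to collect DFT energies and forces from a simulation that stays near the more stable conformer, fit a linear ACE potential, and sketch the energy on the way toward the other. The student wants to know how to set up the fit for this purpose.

The path extends into angles that the simulation never visits. That matters more than the fact that the molecule stays in one piece, because it makes the sketch an extrapolation.

With no bonds breaking, the mean training energy seems a harmless zero, and it even gives slightly better test errors. Yet for azobenzene's C–N–N–C torsion, it leads ACE to predict falling energy where the energy should climb. Referencing to separate atoms keeps the climb realistic over a much wider range. Why this works for a rotation has yet to be established.

To apply it, obtain each element's isolated-atom energy with the training calculation's settings, and hold the one-body terms at those values. From every total energy, subtract one atomic energy per atom. Fit the remainders, uncentered, together with the forces, and regularize a little more than force error alone would suggest.

Other rotations are not guaranteed the same benefit, so compare about ten points on the path with DFT, adding data and rescanning if they disagree. The student should give up a little test accuracy and build the sketch on atomic references.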